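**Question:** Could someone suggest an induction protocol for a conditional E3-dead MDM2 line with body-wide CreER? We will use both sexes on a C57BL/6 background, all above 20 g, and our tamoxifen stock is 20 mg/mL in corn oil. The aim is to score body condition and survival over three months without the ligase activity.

**Best answer:** Your mutation changes how an animal responds to insults, and dosing is one of them. Whenever that is so, a normally harmless procedure can hurt the mutants while sparing every control.

Here p53 will be building up during the very days you inject. Tamoxifen in oil placed in the abdomen probably stresses the intestine at that moment, and you could lose your cohort to diarrhea and wasting before learning anything about long-term health.

Intraperitoneal dosing can thus make this survivable genotype look lethal, whereas subcutaneous dosing can be tolerated and recombines about as well. Get that route onto your animal protocol, then inject 150 µL of your stock on day 1 and 100 µL on days 2–4, rotating sites over the back and checking for leaks. The evidence is thin, so start with a few mice, weigh them daily, and confirm switching by allele-specific PCR and p53 accumulation.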